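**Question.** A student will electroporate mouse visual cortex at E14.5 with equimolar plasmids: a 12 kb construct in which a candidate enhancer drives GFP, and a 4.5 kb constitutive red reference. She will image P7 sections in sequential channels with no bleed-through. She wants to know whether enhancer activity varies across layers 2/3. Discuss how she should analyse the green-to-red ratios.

**Model answer.** Spectral crosstalk, the usual objection to ratios, is excluded by her imaging.

However, a reference corrects for delivery only if it is delivered like the thing measured. Molecules that migrate through a matrix at different speeds arrive in proportions that change with distance.

Cortical tissue appears to be such a matrix. Her long construct will favour later-born, superficial neurons, while the short reference will also mark earlier-born, deeper ones, probably by penetrating farther from the ventricle. This is opposite to the prediction from dilution, and equimolar mixing doesn't prevent it. Even a uniformly active enhancer would seem stronger near the pia.

The ratios become interpretable once the plasmids have similar mobility, since the present pair is better suited to labelling staggered cohorts. She should build a 12 kb reference, compare the supercoiling of uncut preparations, and include control animals given that reference with a constitutive 12 kb GFP plasmid. She should then fit ratio against distance from the pia, obtaining one slope per animal. Control slopes should be near zero, and a real enhancer gradient should survive swapping the fluorophores.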